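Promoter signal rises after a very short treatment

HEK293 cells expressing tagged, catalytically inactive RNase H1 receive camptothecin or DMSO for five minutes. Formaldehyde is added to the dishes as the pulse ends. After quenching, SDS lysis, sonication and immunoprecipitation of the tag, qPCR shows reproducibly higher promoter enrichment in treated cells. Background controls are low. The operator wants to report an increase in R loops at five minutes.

Report the increase and keep the protocol. Camptothecin samples need about 15 drug-free minutes before SDS when hybrids are extracted from unfixed cells for DNA-RNA immunoprecipitation. In that setting, denaturing trapped topoisomerase I leaves nicks that appear to let hybrids escape.

These cells were crosslinked first, so RNase H1 occupancy was recorded before any detergent arrived. A washout is unnecessary and would move the measurement away from the intended time. Calculate percent input as usual, compare treated with DMSO across replicates, and describe the result as R-ChIP enrichment at five minutes.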